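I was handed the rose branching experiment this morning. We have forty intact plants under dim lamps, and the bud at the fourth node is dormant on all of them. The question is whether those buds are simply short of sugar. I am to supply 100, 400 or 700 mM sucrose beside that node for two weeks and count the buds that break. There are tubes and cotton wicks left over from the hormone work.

The leftover wicks will do for 100 mM only. From 300 mM upward, sugar can crystallize along the fibers even under a cover, and I could mistake a delivery failure for an unresponsive bud. Diluting would leave the high doses untested, so 400 and 700 mM will enter through the rachis, the leaf's central stalk.

I will support a filled 1.5 mL tube beside the fourth leaf, leave only the two leaflets nearest the stem, and dip the fresh cut immediately. I must keep it submerged and remove another 0.5 cm after a week to renew the absorbing surface. Weighing against an evaporation blank will tell me whether to recut sooner, and whether uptake lasts through week two, which is uncertain.

Each route gets its own osmotically matched mannitol controls. The wounds differ, so I cannot draw one curve through all three doses. I will check stem delivery with 3% ¹³C-sucrose on days four and eight, and bud responsiveness with wick-fed benzylaminopurine at 100 µM. Any negative result will apply only to this light level.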